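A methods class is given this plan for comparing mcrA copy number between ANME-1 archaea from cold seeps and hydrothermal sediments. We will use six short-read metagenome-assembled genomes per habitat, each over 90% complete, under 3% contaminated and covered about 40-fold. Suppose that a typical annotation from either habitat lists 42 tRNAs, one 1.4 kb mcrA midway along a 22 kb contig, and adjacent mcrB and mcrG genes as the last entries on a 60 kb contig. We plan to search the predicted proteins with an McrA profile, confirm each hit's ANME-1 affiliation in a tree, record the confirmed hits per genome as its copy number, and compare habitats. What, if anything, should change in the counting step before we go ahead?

The annotation suggests that I would get one confirmed hit per genome and conclude that the habitats do not differ. But could a genome with two copies give me the same count?

A divergent second copy should still match an McrA profile, and the tree should remove contaminants from other lineages. Incompleteness could lose an occasional gene, though random loss is unlikely to hide it in all six genomes at over 90% completeness. Coverage is ample, and the tRNA count is unremarkable. None of this tells me whether repeats assembled properly, however, and short reads can merge nearly identical copies into one.

That makes me look at the gene positions. I would expect mcrA directly after mcrB and mcrG in an operon. Here those two genes end a contig, just where mcrA should follow if they point outward. The annotated mcrA has about (22 − 1.4)/2 = 10.3 kb of other sequence on each side, so it cannot simply be the continuation across that break.

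The operon might really be split, with a single mcrA located elsewhere, or the 22 kb contig might be misjoined. Yet a split alone would not explain why the contig ends beside mcrG, and chance breaks should not recur across genomes. Two nearly identical copies, one in the operon and one elsewhere, would explain both observations. A 1.4 kb repeat exceeds an ordinary short-read insert, so the assembler could place it at one locus and break at the other. The protein search would then count one, and the tree would confirm it.

I would therefore keep the search and tree for identification, but estimate copy number by mapping each sample's reads back and dividing mcrA depth by that of single-copy genes in the same genome. One copy should give about 40-fold coverage, and two about 2 × 40 = 80-fold. Because reads from relatives could also raise the depth, my one precaution is to check that read pairs link mcrA both to mcrG and to its flanks on the 22 kb contig.

I think two copies in both habitats is more likely than one, although that remains an inference from the layout until the reads are examined.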